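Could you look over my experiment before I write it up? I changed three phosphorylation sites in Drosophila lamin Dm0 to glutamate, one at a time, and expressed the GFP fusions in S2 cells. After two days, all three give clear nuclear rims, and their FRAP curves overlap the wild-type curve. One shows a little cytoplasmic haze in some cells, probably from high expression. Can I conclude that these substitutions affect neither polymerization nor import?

You cannot yet, because all your constructs can be farnesylated. That membrane anchor can hold a defective lamin at the envelope and restrict its movement, producing both of your normal results. The evidence for this is narrow, so test it directly on your mutants. The first two steps matter most.

1. Change the CaaX cysteine to serine in wild type and all three mutants, including the two without haze. With your originals, that makes eight constructs. Add free GFP as a mobility reference.

2. Run them all in S2 cells and select cells of similar brightness. Compare anchored mutants with anchored wild type, and unanchored mutants with unanchored wild type. Expect weaker rims throughout the second set simply because the lipid is missing.

3. Count about 200 cells per construct at 24 hours and again at 48, since nuclear accumulation takes time. Call a cell nuclear or cytoplasmic if at least 75% of its signal is there, and otherwise call it mixed.

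4. Collect separate FRAP curves for rim, nucleoplasm and cytoplasm, and compare only matching compartments. Your mobile fraction is (plateau − postbleach)/(prebleach − postbleach). With a circular spot of radius w and recovery half-time t, the diffusion coefficient is roughly w²/(4t).

5. Incubate each purified lamin at 0.1 mg/ml in physiological buffer for an hour, then spin at 12,000 g for 20 minutes. Compare the soluble fraction with those of wild type and a known nonpolymerizing mutant. Remember that aggregates pellet as well as filaments.

If a mutant departs from wild type only when unanchored, the lipid was probably compensating. Should your haze become strong cytoplasmic accumulation, either import or nuclear retention could be at fault. If both sets look normal, report that you detected no defect, adding that the cells' own lamin could still be supporting the mutants.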